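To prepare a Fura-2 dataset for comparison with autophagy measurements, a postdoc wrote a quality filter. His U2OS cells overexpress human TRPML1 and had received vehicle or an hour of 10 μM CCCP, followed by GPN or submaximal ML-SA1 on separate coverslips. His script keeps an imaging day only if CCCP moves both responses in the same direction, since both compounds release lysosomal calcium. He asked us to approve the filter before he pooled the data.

GPN peaks roughly track stored calcium, whereas ML-SA1 peaks also track how readily TRPML1 opens. Prolonged oxidant exposure from CCCP can partly empty lysosomes through this channel while sensitizing it enough to enlarge the agonist peak, even in overexpressing cells. The filter would therefore discard the very days that show the expected biology.

He should remove it and judge quality by dye loading and baseline stability. He should then carry two separate treated-to-vehicle ratios of baseline-subtracted peaks into the autophagy comparison, reading lower GPN with higher ML-SA1 as suggestive of tonic channel activity.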